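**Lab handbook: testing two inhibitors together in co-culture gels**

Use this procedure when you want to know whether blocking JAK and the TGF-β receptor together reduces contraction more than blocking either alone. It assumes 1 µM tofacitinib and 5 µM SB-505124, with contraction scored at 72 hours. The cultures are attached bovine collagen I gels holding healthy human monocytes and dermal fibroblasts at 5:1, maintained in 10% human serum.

These two drugs need different addition times. SB-505124 reduces contraction from hour 0 but not from hour 24, while tofacitinib inhibits strongly from hour 24 but not from hour 0. A premixed cocktail at either time puts one partner at a disadvantage and can make it look redundant.

1. With each new fibroblast donor, try each drug alone at both times against vehicle, because consistency between donors has yet to be shown.
2. Set up vehicle, SB-505124, tofacitinib and combination groups, so that the pair can be judged against each component.
3. Unless step 1 indicates otherwise, give SB-505124 at hour 0 and tofacitinib at hour 24 in both single and combined groups. This keeps the schedules comparable.
4. Make the second addition without changing the medium, and balance the solvent, so that SB-505124 stays in place and handling is equal.
5. Measure viability, because toxicity can mimic added benefit.
6. If tofacitinib seems inactive, confirm phospho-STAT3 suppression, since an unblocked pathway cannot be ruled out.

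Conclude that the combination is better only if it outperforms both properly timed single drugs with viability preserved.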